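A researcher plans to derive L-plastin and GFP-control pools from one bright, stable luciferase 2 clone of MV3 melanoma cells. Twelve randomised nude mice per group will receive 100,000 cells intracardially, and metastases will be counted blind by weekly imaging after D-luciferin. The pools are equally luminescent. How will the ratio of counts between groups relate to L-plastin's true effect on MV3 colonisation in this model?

Firefly luciferase produces light by oxidising D-luciferin using ATP and oxygen, so a deposit of living labelled cells becomes countable once it is large enough to be seen through the overlying tissue. Because the two pools are equally luminescent, deposits of the same size and depth are equally detectable in both groups. Intracardiac injection puts cells directly into the arterial circulation, so the counts reflect their ability to survive, lodge and grow at distant sites.

One might ask whether strong reporter expression itself changes growth or migration. Both pools, however, descend from one clone and share its integration site and expression level, and both receive the same luciferin schedule. Any burden that scales colonisation in both groups cancels in the ratio. To distort the comparison, luciferase would have to alter the response to L-plastin specifically, and there is no good reason to expect that of this enzyme and an actin-bundling protein. Nude mice also lack the mature T cells that would drive rejection of reporter-expressing cells.

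The ratio of counts should therefore be a fair estimate of L-plastin's true effect on colonisation in this model, with randomisation and blinding guarding against allocation and scoring bias. If L-plastin doubles the number of established metastases, that group should show about twice as many foci, and if it does nothing the ratio should be near one, within the sampling error of twelve mice per group.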